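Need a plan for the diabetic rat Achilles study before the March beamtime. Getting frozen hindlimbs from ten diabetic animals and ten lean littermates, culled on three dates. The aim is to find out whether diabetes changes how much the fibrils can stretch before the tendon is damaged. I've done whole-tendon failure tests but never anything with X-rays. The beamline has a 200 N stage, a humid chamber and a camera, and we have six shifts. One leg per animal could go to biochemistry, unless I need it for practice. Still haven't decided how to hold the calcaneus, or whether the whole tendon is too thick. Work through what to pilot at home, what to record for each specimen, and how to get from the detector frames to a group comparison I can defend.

I'd use stepped load and unload cycles during SAXS, making the primary outcome how far the fibrils stretch before permanent set or stiffness loss appears. Practise on spare rats and keep the second legs for glycation assays.

At home, seat the calcaneus in a slotted block or pot it in PMMA, and grip the proximal end with waterproof abrasive paper and cyanoacrylate. The 200 N stage should suffice. Try a common pre-stress, equivalent to about 0.2 N, and 1% increments with fixed recovery periods, tracking ink marks, then fix your damage criterion. Whole tendons, at 1 to 2 mm thick, transmit well around 12 keV.

Ask for a q range covering roughly 0.1 to 1 per nm. Spend the first shift on calibration and dose tests with spares, starting near 0.1 s and moving between exposures. Alternate groups over the next four, keeping one in reserve. If cycling proves too slow, ramp to failure and use yield.

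Record litter, cull date, body mass, glucose, thaw history, cross-section, gauge length and failure site, and synchronise force, video and frames.

Subtract background, integrate the meridional sector and fit the third-order peak to get the D-period. Compare starting periods between groups first. Strong glycation can shorten them, though diabetes may not, and fibrils that start shorter show more strain at the same final period. If they match, convert D-period change from preload into fibril strain. Otherwise, compare absolute D at damage onset, reporting starting period and strain alongside.

Compare one value per animal, adjusting for cull date and litter, and report the confidence interval. Decide beforehand how to handle growth plate failures, which can precede tendon damage.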